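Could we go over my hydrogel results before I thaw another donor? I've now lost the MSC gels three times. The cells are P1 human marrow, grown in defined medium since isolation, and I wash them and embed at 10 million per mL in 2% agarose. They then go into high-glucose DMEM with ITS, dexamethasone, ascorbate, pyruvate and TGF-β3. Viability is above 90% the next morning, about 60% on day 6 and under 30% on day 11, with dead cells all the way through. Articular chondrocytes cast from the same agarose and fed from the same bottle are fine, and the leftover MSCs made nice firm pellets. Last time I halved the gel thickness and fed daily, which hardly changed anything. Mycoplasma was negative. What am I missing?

The missing piece is probably in the medium. Marrow MSCs expanded serum-free can die in agarose in an ITS medium that suits both pellets and chondrocytes, so those controls don't clear it. The mechanism is uncertain, but agarose offers nothing to bind, whereas pellets have cell contacts and chondrocytes tolerate suspension. Good viability the next morning argues against casting damage, and thinner gels with daily feeding have largely excluded diffusion.

I'd add 5% of your defined expansion medium from casting through every feed. With SPE-IV, this can keep the cells alive while still allowing chondrogenesis. Treat 5% as a starting point, and titrate around it if you use another medium. If yours is plain ITS, you can also try ITS+ with albumin and linoleic acid, but don't count on it as a substitute, since the protective ingredient is unknown. Add 40 µg/mL proline too, since DMEM lacks it, though that alone is unlikely to explain the deaths.

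The second option is to aggregate the cells before embedding. Put them in low-attachment microwells in chondrogenic medium for 24 to 48 hours, at 50 to 200 cells per cluster, then cast at the same overall density using wide-bore tips. If you need dispersed cells, blend in about 1 mg/mL neutralised collagen I or use RGD-alginate. Free RGD peptide won't work, as it must be anchored to the gel. Low density may also contribute, and 20 million/mL is worth trying if you have cells to spare.

Before using another donor, run a small comparison with this one if any cells remain. Set up your current gel with and without 5% expansion medium, then clusters in agarose and the collagen blend if cells allow, plus control pellets. Stain cut faces on days 1, 6 and 11, and measure DNA per gel because clusters are hard to count. Rescue by clusters or collagen points to attachment, while rescue by medium points to missing soluble support. Keep spare gels to confirm differentiation on day 21, when collagen II may still be inside the cells. Look back at your old images too, since survivors sitting mostly in clumps would suggest that contact helps.

If nothing rescues them, move to fibrin with aprotinin or, if serum is allowed, try a passage in 10% FBS with FGF-2 before embedding. I'd want around 80% viability on day 11 before scaling up again.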